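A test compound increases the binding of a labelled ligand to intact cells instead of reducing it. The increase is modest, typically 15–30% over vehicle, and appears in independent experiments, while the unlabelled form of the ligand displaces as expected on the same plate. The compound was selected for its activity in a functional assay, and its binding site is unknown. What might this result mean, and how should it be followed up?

My best bet is positive allosteric modulation: the compound binds a separate site and raises the receptor's affinity for the labelled ligand. A 15–30% rise is plausible, especially if the tracer already occupies much of the receptor. Displacement by unlabelled ligand validates the assay, but doesn't show that the extra binding is specific.

Check that first by titrating the compound with and without saturating unlabelled ligand, and on cells lacking the receptor. If the increase survives either control, suspect nonspecific binding or tracer uptake. For a fluorescent readout, include compound without tracer to catch autofluorescence. An effect confined to high concentrations also warrants a solubility check.

The main biological alternative is more accessible receptor, through reduced internalisation, increased delivery to the surface or, over several hours, pharmacological chaperoning. Even a competitor can raise the signal at low concentrations, as the inverse agonist ICI118,551 can at β2-adrenergic receptors, possibly by bringing more receptor to the surface. Working at room temperature with endocytosis blocked doesn't exclude this, since receptors can still arrive. An agonist could also drive tracer into cells along with the receptor. Repeat the full titration on membranes, or on ice with longer equilibration (start with two hours and check that longer changes nothing), and measure surface receptor by antibody if possible. A rise that disappears on ice, leaving ordinary displacement, suggests a competitor that also triggers a cellular response, though cold can change affinity too. Persistence in membranes argues strongly against trafficking.

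If the increase is specific, drop the tracer to about a fifth of its Kd, where an affinity gain should look larger, and look for a compound response that plateaus. Then run tracer saturation curves with vehicle and three compound concentrations. A lower Kd with unchanged Bmax supports allostery, and an allosteric ternary complex fit gives the compound's affinity and cooperativity. A higher Bmax suggests more available sites or, with an agonist tracer, more receptor in the high-affinity state.

For confirmation, measure tracer dissociation after adding excess unlabelled ligand, with and without compound. A changed rate is strong evidence for a second site, possibly on a dimer partner, although an unchanged rate doesn't exclude one.

Finally, run functional curves of the natural agonist at several compound concentrations, including compound alone. Allosteric effects depend on the ligand used, and a compound can enhance binding while inhibiting signalling.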